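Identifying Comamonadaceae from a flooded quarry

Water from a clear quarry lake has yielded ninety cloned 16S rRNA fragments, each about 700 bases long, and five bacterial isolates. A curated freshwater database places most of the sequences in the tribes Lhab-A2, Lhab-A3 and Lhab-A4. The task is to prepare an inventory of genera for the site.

Copying the nearest label is unsafe here. These genera differ by so few bases that slight errors in the reference alignment can alter the tree, and neither bootstrapping nor another algorithm will expose them. Lhab-A2 itself appears to unite a *Limnohabitans* lineage, LimD, with relatives of *Polaromonas*. The essential remedy is to realign the references too.

1. Export references spanning all three tribes. Add near-full-length sequences from cultured members of every neighbouring genus, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. Misplaced references show up only when their real relatives are present.
2. Remove all gaps and run references and quarry sequences through MAFFT together. Alternatively, correct the whole alignment against predicted helices.
3. Select a substitution model from the data, such as GTR+Γ+I, and build maximum likelihood and Bayesian trees.
4. Repeat with the original alignment, and with everything trimmed to the cloned region. Trust groups that retain support across lengths after realignment.
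5. See whether each tribe remains one clade. Where it divides, note which branch the clones join.
6. Inspect any probe sites covered. LimD has both the R-BT065 and Rho-BAL47 targets, and the *Polaromonas* relatives have neither. A missing R-BT065 target alone does not exclude *Limnohabitans*, since LimA (Lhab-A3) also lacks it.
7. Assign a genus where placement is stable and available signatures agree. Otherwise, record the family and database label. Leave the genus of Lhab-A4 unresolved.
8. Check the isolates' placement against the more variable 16S–23S spacer, watching for differing operon copies. Even nearly identical strains may use different substrates.

Interpret ecology afterwards, because the two Lhab-A2 lineages can share a lake. LimD was defined solely from environmental sequences, and the frequency of misassignment is unknown. Evidence from this one group does not make curated alignments generally inferior, and family-level inventories rarely need these checks.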